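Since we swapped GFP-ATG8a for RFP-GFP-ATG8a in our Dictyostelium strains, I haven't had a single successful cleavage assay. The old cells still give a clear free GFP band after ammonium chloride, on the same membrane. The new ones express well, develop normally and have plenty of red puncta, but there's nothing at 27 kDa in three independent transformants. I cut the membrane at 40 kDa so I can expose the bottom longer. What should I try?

Probe the membrane above your cut. The likeliest explanation is that the new reporter releases RFP-GFP as one piece of about 55 kDa, with the full-length fusion near 70 kDa, so both are on the top half. Your red puncta suggest that delivery to acidic compartments is working, and the old strain shows that the treatment and detection work.

If you kept the upper pieces or their images, check those first. Otherwise, run a 10% gel and leave the membrane whole, with the old strain, the new strain and untransformed cells, each with and without your usual ammonium chloride treatment. Probe for GFP and then RFP, ideally in separate fluorescence channels or on duplicate blots. A band near 55 kDa that reacts with both and increases with treatment is your candidate product. Quantify it as product/(product + full-length) from an unsaturated exposure, and confirm that it disappears in an atg1 mutant if you can.

If you instead find only an RFP-reactive band near 27 kDa, the GFP portion is probably being destroyed while the more resistant RFP survives. You can score free RFP, or titrate ammonium chloride over roughly 50 to 250 mM, since the assay needs lysosomal proteolysis slowed enough to preserve fragments without stopping cleavage. Heat samples at 70°C for ten minutes, because boiling can split RFP at its chromophore and add misleading bands.

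Should neither give a clean readout, use the GFP-ATG8a cells for blots and keep the tandem strains for imaging.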